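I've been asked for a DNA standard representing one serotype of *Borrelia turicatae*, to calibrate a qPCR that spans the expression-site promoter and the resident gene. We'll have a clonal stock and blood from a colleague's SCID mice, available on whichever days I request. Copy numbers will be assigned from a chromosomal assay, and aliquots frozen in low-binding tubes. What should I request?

Assigning copies that way assumes that every descendant keeps its ancestor's arrangement. A locus that rearranges of its own accord offers no such guarantee, even with selection removed. Switched cells would still count in the chromosomal assay while lacking my target, so the standard would hold fewer targets than labelled and inflate every unknown.

I don't know the pace in this species. Its relative *B. hermsii* usually gives mixed cultures from SCID mice by day 10, on scant evidence and without an established explanation, which is enough to make me check.

I'll request serial samples beginning on day 3, noting that the support for that day comes from *B. hermsii* in immunocompetent animals. I'll extract directly, compare each expression-locus digest and trace with the stock's, and deep-sequence anything ambiguous. The earliest sample with adequate DNA and purity will become the standard.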